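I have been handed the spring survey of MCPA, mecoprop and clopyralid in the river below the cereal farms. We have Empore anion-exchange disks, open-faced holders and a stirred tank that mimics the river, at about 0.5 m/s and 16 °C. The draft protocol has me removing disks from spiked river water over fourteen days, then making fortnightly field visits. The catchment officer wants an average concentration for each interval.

My first concern is whether the disks will last. Bare ones can begin losing integrity after about a week in this flow, leaving my later samples difficult to handle or extract. Cleanup cannot repair that. I would also expect humic staining, more scatter and earlier equilibration. The lifetime is thinly documented and the cause unknown, so I will expose spares to check it.

I will keep bare disks for screening over one to four days. Everything quantitative gets a 0.2 µm polyethersulfone membrane, in both tank and river.

1. I will soak the membranes overnight in methanol and rinse them. The disks get acetone, methanol, water, 1 M sodium hydroxide and water, and then stay wet.
2. I will check recovery from spiked, dried disks with 10 mL of 9:1 ethyl acetate/acetic acid, evaporating all the acetic acid before methylation. Clopyralid, with its pKa near 2, may recover poorly, probably through strong binding.
3. I will renew the spiked water before the samplers clear about 10% of its volume, measuring concentrations before and after.
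4. I will fit each herbicide's accumulated mass to M(t) = M∞(1 − exp(−kt)) and calculate its half-time, ln(2)/k.
5. I will regress mass on time up to that half-time. The slope divided by the mean water concentration gives the sampling rate, Rs.
6. I will calculate field averages as M/(Rs × t), recording each disk's condition and comparing replicates, which should agree to roughly a tenth.

The fortnightly visits may still have to change, because half-times can be just six days with a membrane. I can extend the window only if later points barely alter the slope. Otherwise I would underestimate a steady concentration. Nor should I automatically blame curvature on nitrate, whose competition on these disks is untested. I will book retrievals once I know the fastest-equilibrating compound's window.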